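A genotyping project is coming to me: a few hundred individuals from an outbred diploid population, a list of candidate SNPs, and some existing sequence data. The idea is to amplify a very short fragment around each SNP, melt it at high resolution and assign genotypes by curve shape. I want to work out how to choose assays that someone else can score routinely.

I need both primers free of known variants from end to end, so the alignment comes first. Clean 3' ends aren't sufficient. Heterozygosity even under a 5' end can warp a heterozygote's curve and make it hard to call. That is known from pummelo assays, and I'll check for it here.

Why would it happen? Probably the primer binds the mismatched chromosome less well, leaving that allele under-represented and drawing the curve toward the other homozygote. That account is unproven, and the variant could instead be marking an extra copy of the locus.

Does the difference matter? Shortening the primer should help only if the mismatch is responsible, whereas changing markers is workable either way. I can act without settling the cause.

I'll order spares, examine normalised and derivative curves from about 24 diverse individuals, and sequence every curve group with outside primers. Whenever an unusual heterozygote appears, I'll withhold the call and repeat it beside all three normal genotypes. If the extra shape comes back, I'll drop that assay for a spare.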